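Dear student,

A large circular plasmid mostly sits in the well of a pulsed-field gel until a nuclease cuts it open. Once freed, it may run exactly as far as a linear plasmid from the same bacterium. The microbiologist sees one band with or without the enzyme, and counts one plasmid where there are two.

Distance travelled can never tell apart two things that travel equally far. Keep that in mind for your blots.

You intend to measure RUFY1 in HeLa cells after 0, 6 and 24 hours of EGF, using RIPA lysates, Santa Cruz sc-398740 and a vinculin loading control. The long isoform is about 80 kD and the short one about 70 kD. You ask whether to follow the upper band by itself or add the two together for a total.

Adding them assumes that whatever reaches 70 kD is the short isoform, just as the microbiologist credits a whole band to the familiar plasmid. If a protein indifferent to EGF runs there, you will overstate RUFY1 and flatten your time course.

The hidden plasmid can be exposed with a probe of its own. Here the probe itself is in doubt, so the test is to deplete RUFY1 and see which bands fade. For sc-398740 in HeLa, only the upper one does. The lower is non-specific, even if a little short isoform lies beneath it.

So take your first option. Measure the 80 kD band as area × (band mean − background mean), with the 70 kD band outside both boxes, and run the gel longer if they touch. Normalise to vinculin and then to time zero, and present the curve as long-isoform RUFY1 rather than a total.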